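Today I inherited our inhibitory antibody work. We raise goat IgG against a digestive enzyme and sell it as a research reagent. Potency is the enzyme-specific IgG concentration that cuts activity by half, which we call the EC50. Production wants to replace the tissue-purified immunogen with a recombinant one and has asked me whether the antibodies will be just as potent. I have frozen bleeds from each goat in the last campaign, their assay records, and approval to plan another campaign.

A quick comparison with the frozen bleeds could blame the recombinant immunogen for something that belongs to the goats. It could equally let a worse immunogen pass. Separate cohorts given the same preparation can make antibodies of different potency per specific microgram, and retesting old bleeds preserves that gap. In rabbits it can reach two- to threefold, although the evidence is scant. For goats, I need my own check.

First, and above all, both immunogens go into this campaign. I will randomly divide one batch of goats among recombinant enzyme, tissue enzyme on the previous regimen, and negative control. They will share a farm, an immunization period and the interval from final boost to bleed.

Second, I need an agreed equivalence margin before settling the numbers. The confidence half-width of my log ratio will be t × s × √(2/n), with Student's critical value t, between-goat standard deviation s of log EC50, and n goats per group. It must fall well short of the log margin.

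Third, I will quantify old and new samples together against one tag-free enzyme preparation. Regression against affinity-purified specific IgG will turn ELISA units into mass.

Fourth, I will titrate purified IgG goat by goat, with every group evenly represented across plates. The frozen bleeds remain individual samples in a separate bridging group.

Fifth, I will scale each well's total IgG by that goat's specific fraction, fit a four-parameter logistic curve on log concentration, and read off the EC50. Curves that stay far below half inhibition yield only lower bounds.

Sixth, production gets the geometric mean ratio and confidence interval for this campaign's two immunogen groups. I will not translate "not significant" into "equivalent."

Last, I will compare the frozen bleeds with their records to look for drift or storage damage. If they match, any clear gap between them and the new tissue-enzyme group points to the cohort or immunogen lot.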